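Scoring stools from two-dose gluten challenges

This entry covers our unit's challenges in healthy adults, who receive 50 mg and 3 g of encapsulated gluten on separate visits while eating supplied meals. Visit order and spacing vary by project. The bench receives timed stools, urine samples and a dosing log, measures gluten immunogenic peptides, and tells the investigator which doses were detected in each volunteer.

1. Never accept negative stools alone as washout. Gram doses can rebound after a week or more, at concentrations matching a fresh 50 mg.
2. Request 50 mg first, then about four days' wait. After gram doses or unrestricted eating, require over a week plus negatives. Two weeks is cautious but untested.
3. Homogenise every stool and assay at least two aliquots, because peptides may be patchy. Urine flags fresh exposure but can miss small doses.
4. Time positives from all earlier doses. Provisionally allow 0.5–3 days for 50 mg and 0.5 to at least 8 for gram doses.
5. Attribute only positives fitting one window. Otherwise record "indeterminate, possible carryover" for overlaps, even after negatives, since either dose could be responsible.
6. Report rates counting indeterminates as detected, then undetected, to show the uncertainty. If everyone's windows overlap, state that the later dose cannot be isolated.
7. Because evidence for these windows is sparse, include identically screened and sampled controls given only the earlier dose. Assuming independence, their positivity c corrects observed positivity q to (q − c)/(1 − c).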